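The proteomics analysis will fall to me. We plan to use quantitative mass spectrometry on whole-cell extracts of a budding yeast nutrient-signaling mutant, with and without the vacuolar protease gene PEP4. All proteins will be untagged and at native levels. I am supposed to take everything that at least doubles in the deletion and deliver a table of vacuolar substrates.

What will a peptide ratio actually tell me? It measures amount, pooled across compartments and cells. In budding yeast without the phosphatase Sit4, overexpressed Aly2-GFP rises sharply on PEP4 deletion, although the regained protein is cytoplasmic and no GFP piles up in the vacuole. I can't assume that natively expressed proteins do this too, but any that did would enter my table looking just like real substrates.

I need locations for the hits we care about. I will tag those genes with GFP at their own loci and image parent and mutant, each with and without PEP4, using 15 μM CMAC to stain vacuoles. I will score cells separately so that averaging cannot hide a responding subset.

For hits that reach the vacuole, I will look for Pep4-dependent free GFP near 27 kDa on a blot. For those recovering in the cytoplasm, I will measure mRNA and decay before even calling them stabilized.

The table will be headed "Proteins increased by PEP4 deletion," and I will reserve "substrate" for entries with demonstrated entry and breakdown.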